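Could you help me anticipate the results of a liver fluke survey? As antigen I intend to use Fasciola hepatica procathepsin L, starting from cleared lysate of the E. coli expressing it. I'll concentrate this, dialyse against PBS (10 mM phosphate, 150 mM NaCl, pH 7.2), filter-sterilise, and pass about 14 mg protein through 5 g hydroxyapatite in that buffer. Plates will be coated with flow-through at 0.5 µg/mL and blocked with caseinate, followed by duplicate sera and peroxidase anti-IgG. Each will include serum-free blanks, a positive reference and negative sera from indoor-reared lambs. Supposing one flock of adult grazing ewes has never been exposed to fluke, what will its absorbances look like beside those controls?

The outcome depends on what else passes through your column. Collecting hydroxyapatite flow-through makes sense for fluke excretory-secretory material, where cathepsins already dominate and the remaining proteins are mostly from the parasite. An E. coli lysate has neither advantage. Some bacterial proteins will bind in PBS, but many will pass through, and nothing else in your procedure selects for procathepsin. If much of it forms inclusion bodies, clearing the lysate will leave an even poorer mixture.

Lipopolysaccharide could also carry over, since dialysis and sterile filtration won't reliably remove it. It may add to the signal, but removing endotoxin alone would leave the bacterial proteins. Even a modest bacterial share of a 0.5 µg/mL coating can bind measurable IgG, and here that share could be large.

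Your controls would hide this. Adult grazing ewes have years of exposure to E. coli and its relatives, whereas indoor lambs generally have much less antibody once maternal IgG wanes. Caseinate won't block this specific binding, and serum-free blanks cannot reveal it.

I would therefore expect low blanks, low lamb readings and a strong positive reference, with the unexposed ewes variably but clearly above the lambs. Many could exceed a lamb-derived cut-off, making the flock look infected. Before surveying, test some ewes on identically processed empty-vector lysate, and see whether preabsorbing their sera with it removes the signal. Then purify the antigen further, for example by affinity capture and a polishing step, and set your cut-off with known fluke-free adult grazing sheep.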